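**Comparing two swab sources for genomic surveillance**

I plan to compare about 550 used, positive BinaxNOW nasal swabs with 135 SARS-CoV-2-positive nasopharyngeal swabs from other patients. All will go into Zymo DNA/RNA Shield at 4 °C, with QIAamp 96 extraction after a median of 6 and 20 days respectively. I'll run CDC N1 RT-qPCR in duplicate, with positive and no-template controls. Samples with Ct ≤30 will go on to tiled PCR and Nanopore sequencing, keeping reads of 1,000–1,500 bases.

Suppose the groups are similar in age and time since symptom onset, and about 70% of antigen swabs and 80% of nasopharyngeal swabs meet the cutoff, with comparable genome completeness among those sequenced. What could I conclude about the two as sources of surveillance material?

Let's follow each swab to the sequencer. The antigen swab first meets a test reagent designed to release protein, then sits in a card. Opening virions could expose RNA to nasal RNases, and fragmented RNA might pass the roughly 70-base N1 assay yet fail amplicons over 1,000 bases. But we would then see poorer completeness among qualifying antigen swabs, and we don't. Column washing should also remove most reagent carryover.

Next we have 6 versus 20 days of refrigeration. Shield inactivates nucleases and preserves RNA for about a month even at room temperature. Losing half the N1 template would add only one cycle, and we expect less loss than that, so storage is unlikely to flatter the antigen swabs appreciably.

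We can conclude that used positive BinaxNOW swabs are a practical surveillance source. About 385 would qualify, against 108 nasopharyngeal swabs, with comparable completeness once sequenced. Their qualifying rate is about 10 percentage points lower (rough 95% interval, 2 to 18), so we would collect about 14% more for the same yield. Because patients and initial tests differ, this compares the two collection routes as used, without isolating the effect of the swab itself.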